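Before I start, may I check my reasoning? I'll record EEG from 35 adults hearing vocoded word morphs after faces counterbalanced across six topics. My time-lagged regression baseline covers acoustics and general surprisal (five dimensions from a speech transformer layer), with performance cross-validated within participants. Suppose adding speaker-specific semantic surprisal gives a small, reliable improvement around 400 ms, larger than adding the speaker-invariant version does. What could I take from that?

I start by asking what the speaker-specific regressor knows that the others do not. It knows how well a word fits the particular person whose face preceded it. Because faces are counterbalanced across topics, that fit is not tied to any one face or sound, and an effect around 400 ms is where I would expect semantic fit to matter, given the N400.

My main hesitation is that five dimensions are a thin summary of a transformer layer. Some general surprisal will be left unexplained, and a new regressor could collect the credit. For that to produce your result, though, the leftover variance would have to align better with speaker-specific surprisal than with the speaker-invariant version. General properties such as frequency or overall predictability stay the same whichever face appears, so the invariant regressor is better placed to absorb them. A thin baseline might inflate both improvements somewhat, but I see little reason for it to create the speaker-specific advantage.

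I also wonder whether the specific model could win just by being more flexible. If both additions have the same number of features and lags and are regularized in the same way, it has no such advantage, and held-out scoring does not systematically reward fitting noise. The small gain does not trouble me either, since most EEG variance is unrelated to any one linguistic feature.

So I think your reasoning holds. With the two improvements compared directly across participants, you could conclude that listeners use speaker identity to form semantic expectations, and that responses around 400 ms track how surprising a word is for that speaker, beyond the acoustics and general expectations you modelled. I would describe this as consistent with speaker-specific semantic prediction error, particularly if the weights show greater centroparietal negativity with greater surprisal, although the fit alone does not distinguish prediction error from harder semantic integration.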